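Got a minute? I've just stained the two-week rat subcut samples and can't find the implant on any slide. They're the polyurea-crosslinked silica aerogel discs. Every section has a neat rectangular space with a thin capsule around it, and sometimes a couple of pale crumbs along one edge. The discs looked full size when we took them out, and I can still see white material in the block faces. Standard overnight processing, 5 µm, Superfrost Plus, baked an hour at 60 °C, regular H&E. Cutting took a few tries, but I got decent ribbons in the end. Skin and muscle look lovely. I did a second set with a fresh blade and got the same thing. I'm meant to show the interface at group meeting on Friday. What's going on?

Most likely the aerogel is coming off the slides. It readily detaches from Superfrost, silane and poly-L-lysine early in staining. White material in the block shows it survived processing, and the capsule outlines where it sat.

Recut onto egg albumin-coated glass, which can hold it through H&E. Float briefly, dry overnight at 37 °C before baking, and stain flat with gentle rinses. Retention isn't guaranteed, so try one section first, checking the ribbon, then before dewaxing and after coverslipping.

If the ribbon already has holes, chill the block and cut slowly at 8 to 10 µm, ideally with tape transfer. A chalky implant suggests poor infiltration, so give it a few more hours in wax under vacuum and re-embed.

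If recuts aren't ready by Friday, your existing slides still show the capsule, though interface cells may have left with the implant. Label the space as implant lost during preparation and add a block face photograph. If albumin fails, resin should preserve the interface better.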